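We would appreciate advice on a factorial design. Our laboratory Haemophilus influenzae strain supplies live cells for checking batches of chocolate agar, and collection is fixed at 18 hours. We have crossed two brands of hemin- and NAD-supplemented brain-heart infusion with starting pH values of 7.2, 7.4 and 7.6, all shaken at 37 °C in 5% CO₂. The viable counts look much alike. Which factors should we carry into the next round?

Keep pH, and spread its levels much further upward. A flat response within a few tenths of 7.4 says little about pH 9.0, from which this species still grows well. Growth acidifies the medium, and an alkaline start can roughly quadruple the 18-hour viable count, probably by offsetting that acid.

Cross both brands with pH 7.5, 8.5 and 9.0, using three separate days as blocks. Set the pH with 1 M NaOH after autoclaving and cooling, then pass the broth through a 0.22 µm filter. Because NAD is unstable in alkali, add it at 2 µg/ml, along with hemin at 10 µg/ml, only when you are ready to inoculate. Keep inocula and incubation identical.

At collection, note the final pH and determine CFU/ml as colonies × dilution factor ÷ ml plated. Analyze the log counts and take the highest-yielding combination, provided it does not affect your agar checks.

The evidence comes from one strain background, so treat 9.0 as a candidate. Do not add ornithine as a factor, since strains that decarboxylate it make the broth alkaline and can die overnight.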